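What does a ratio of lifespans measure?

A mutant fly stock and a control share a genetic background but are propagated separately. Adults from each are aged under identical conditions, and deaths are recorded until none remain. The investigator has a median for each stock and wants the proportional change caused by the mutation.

The usual first move is to divide the medians and subtract one. This assumes that only genotype differs, yet parents also pass on fecal viruses through the food. Nora virus commonly travels this way without obvious symptoms.

Let healthy lifespan be L, and suppose the mutation does nothing. An infected control losing a fraction f lives L(1−f). The clean mutant's apparent gain is therefore

L/[L(1−f)] − 1 = f/(1−f).

For L = 80 days, controls reduced to 60 or 50 days yield gains of 33% or 60%, while still looking respectable. Replication preserves this bias. Infecting both stocks cancels it only if their losses are equal.

We must therefore remove f. Detect infection by RT-qPCR in aged flies from all stocks. Since Nora contaminates the egg's surface, immerse every line's embryos in 3% bleach for three minutes and wash twice in distilled water, a minute per wash. Since feces can restore f, recolonize from fresh food or cultured bacteria. Since handling can too, retest after two generations and within each cohort.

The size of f rests on limited, correlational evidence, so measure the ratio again after cleaning.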